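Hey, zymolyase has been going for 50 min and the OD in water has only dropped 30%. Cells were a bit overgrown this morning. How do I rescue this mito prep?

Add a second full dose of freshly dissolved zymolyase and give it another 20 to 30 minutes at 30°C with gentle shaking. Overgrown cells have tougher walls and often need twice the usual enzyme, so the prep is probably fine. A standard dose is about 3 to 5 mg of 20T per gram of wet cells. Check the OD every 10 minutes, aiming for a drop of 70 to 80%.

Meanwhile, put a drop under the microscope and add water. Spheroplasts swell and burst into ghosts, while undigested cells stay bright. Debris and clumps can distort the OD, so if most cells burst, carry on with the prep.

If nothing has changed after 15 minutes, the likeliest reason is insufficient reduction of the wall, especially if the DTT was old or skipped. Pellet at about 2,000 g for 5 minutes and resuspend gently in 1.2 M sorbitol, 20 mM potassium phosphate, pH 7.4, with 10 mM fresh DTT and fresh enzyme. Don't go back into the usual alkaline Tris and DTT buffer, because without sorbitol it will burst the spheroplasts you already have. The fresh buffer also corrects any acidification by the cells. If digestion still stalls, borrow another batch of enzyme.

Stop at around 90 to 100 minutes in total, since long digestions cost you mitochondrial quality. Wash twice in cold sorbitol buffer to remove the enzyme and its contaminating proteases, then Dounce on ice with about 15 strokes in homogenization buffer containing 1 mM PMSF. Homogenize the first low-speed pellet again and pool the supernatants. Intact cells spin out, so even 50% conversion should give usable mitochondria at a lower yield.

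If you're comparing strains or need reproducible import rates, I'd regrow, because overgrowth changes the mitochondria too. Harvest at an OD600 of about 1 to 2, and pretreat with 10 mM fresh DTT in 100 mM Tris, pH 9.4, for 20 minutes at 30°C.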